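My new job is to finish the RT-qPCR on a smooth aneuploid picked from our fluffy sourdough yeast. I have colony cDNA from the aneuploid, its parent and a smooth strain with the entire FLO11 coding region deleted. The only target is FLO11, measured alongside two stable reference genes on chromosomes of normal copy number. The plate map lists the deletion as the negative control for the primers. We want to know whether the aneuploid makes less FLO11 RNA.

Colony RNA reflects both genotype and structure, and deleting FLO11 shifts many transcripts that smoothness alone may leave untouched. If I were using the deletion to represent smoothness, I would need a mutant that keeps FLO11 on, such as cis3Δ. Here it only shows whether my primers give a signal without their target, and it suits that purpose perfectly. I'll confirm that it and the controls without reverse transcriptase give no FLO11 product, check primer efficiencies, and calculate aneuploid expression relative to the parent as 2^(−ΔΔCt).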